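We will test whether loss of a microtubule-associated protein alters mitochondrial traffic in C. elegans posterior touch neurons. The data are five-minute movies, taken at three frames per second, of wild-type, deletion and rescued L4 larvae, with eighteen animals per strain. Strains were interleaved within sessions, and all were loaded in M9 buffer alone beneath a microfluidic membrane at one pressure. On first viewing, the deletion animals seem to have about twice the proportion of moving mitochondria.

A twofold difference can arise from immobilization when one group receives levamisole and another does not, since the drug can raise the moving fraction while reducing anterograde speed. Here all three strains were held in buffer alone at the same pressure. There is no paralytic to account for, so we will compare genotypes directly, without additional drug groups or adjustment.

1. We will code the filenames so that the scorer does not know the strain, and analyze the same axonal region for the full five minutes in every animal.

2. A mitochondrion will count as moving if it travels at least 0.6 μm over five frames. We will verify that stationary mitochondria jitter by less than this, and that small, faint ones are equally visible in all strains.

3. Each animal's moving fraction will be its number of moving mitochondria divided by its total. This is the primary outcome.

4. Flux per hour per 100 μm will be 100 × number moving / (hours recorded × micrometers observed). Flux and mean speed will be calculated per animal for each direction and reported as separate outcomes.

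5. We will compare the fractions by analysis of variance followed by Tukey's pairwise tests, with the animal as the unit. Speed and flux will each receive their own analysis.

6. Differences will be given with confidence intervals. Eighteen animals per strain should be adequate for a doubling of the fraction. Flux is noisier, so we will use its observed variance to size any follow-up and will not read a nonsignificant result as equality.

If the deletion raises the moving fraction and the rescue restores it, we will attribute the change to loss of the protein. That conclusion will apply to these neurons in mechanically restrained L4 larvae.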